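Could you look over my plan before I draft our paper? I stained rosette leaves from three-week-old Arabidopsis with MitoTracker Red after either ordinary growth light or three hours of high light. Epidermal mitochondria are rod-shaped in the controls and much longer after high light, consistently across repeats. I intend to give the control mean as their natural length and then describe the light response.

Measure natural length in unstained plants expressing a matrix-targeted fluorescent protein. MitoTracker Red can make mitochondria appear larger and more elongated, and all your repeats share that exposure.

Repeat both light conditions with the reporter, image the same epidermal layer, and average the per-plant median lengths. Your strong light response can stand, with the reporter confirming its magnitude.

The dye effect rests on sparse evidence, so check yours by comparing stained and mock-stained reporter plants in the reporter channel. Meanwhile, describe your control mean as a stained length that may be too high.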